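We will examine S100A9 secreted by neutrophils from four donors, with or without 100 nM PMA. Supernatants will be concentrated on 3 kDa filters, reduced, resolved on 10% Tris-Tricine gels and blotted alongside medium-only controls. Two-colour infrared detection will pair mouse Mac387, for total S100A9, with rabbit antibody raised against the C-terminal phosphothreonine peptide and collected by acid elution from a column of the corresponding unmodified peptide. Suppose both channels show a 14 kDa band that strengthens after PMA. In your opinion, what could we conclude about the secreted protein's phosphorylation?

The interpretation depends on whether the rabbit antibody needs the phosphate in order to bind. Immunising with a phosphopeptide produces a mixture of antibodies, some requiring the phosphate and others recognising the surrounding sequence regardless. On a column of unmodified peptide, the phosphospecific antibodies flow through, while those that bind without phosphate are retained. Collecting the acid eluate therefore selects exactly the antibodies that should have been discarded.

This reagent is expected to recognise unphosphorylated S100A9, making both infrared channels measures of S100A9 protein. If PMA increases secretion, both 14 kDa bands will strengthen whether or not any of the protein is phosphorylated. Medium-only controls and agreement among four donors cannot distinguish these possibilities, and the ratio between channels would not measure phosphorylation either.

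To obtain the intended reagent, keep the flow-through from the unmodified peptide column, bind it to a phosphopeptide column and elute from that. Confirm that it fails to detect unphosphorylated recombinant S100A9 and that phosphatase treatment removes its signal while leaving the Mac387 signal. Phos-tag electrophoresis or mass spectrometry would offer an independent route.

As designed, the experiment would show that PMA increases S100A9 in the supernatant, but it would allow no conclusion about whether that protein is phosphorylated.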